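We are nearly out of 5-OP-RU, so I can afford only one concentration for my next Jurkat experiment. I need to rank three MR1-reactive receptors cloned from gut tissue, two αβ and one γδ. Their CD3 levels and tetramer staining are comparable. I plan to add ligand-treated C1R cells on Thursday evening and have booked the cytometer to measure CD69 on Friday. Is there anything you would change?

CD69 accumulates while cells signal, until it nears a ceiling. Efficient receptors get there first, but weaker ones can arrive by Friday, leaving you with a false tie at your only dose.

Move the booking and stop all three cocultures after 4 hours, alongside 4-hour anti-CD3 controls. If those controls match, rank the receptors by CD69 intensity and percentage positive. Fold differences in sensitivity will require a titration later.

This timing rests on limited evidence, so spare a few wells for 2, 6 and 20 hours to confirm that the leading line is above background and still rising at four.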